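When a signal needs two things, losing it doesn't tell you which one is missing. Electron microscopists often judge how many motor proteins coat a microtubule from the diffraction produced by their regular spacing. But diffraction needs order as well as binding, so a motor that binds well and wobbles looks scarce. Keep that in mind as we review a proposal.

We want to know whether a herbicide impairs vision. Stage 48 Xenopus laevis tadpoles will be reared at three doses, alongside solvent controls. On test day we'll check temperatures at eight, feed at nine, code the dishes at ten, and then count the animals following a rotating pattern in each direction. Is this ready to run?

Here too, one number depends on two things, and a shortage of either pulls it down. Seeing is our binding, and swimming is our order. Now add something microscopy can't tell you: full tadpoles often lie still. That nine o'clock meal will probably leave sighted animals unscorable. If the controls sink toward the score of blind animals, we could overlook real damage.

The microscopist can switch to a more direct measurement. We can instead try to supply the missing requirement. Finish feeding every group 24 hours before the test, transfer them to fresh, food-free medium, and offer nothing until scoring ends. Don't borrow the pre-session meal from avoidance training. And because this advice rests on practical experience, pilot the fast, confirming that most animals at each dose swim and stay healthy.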